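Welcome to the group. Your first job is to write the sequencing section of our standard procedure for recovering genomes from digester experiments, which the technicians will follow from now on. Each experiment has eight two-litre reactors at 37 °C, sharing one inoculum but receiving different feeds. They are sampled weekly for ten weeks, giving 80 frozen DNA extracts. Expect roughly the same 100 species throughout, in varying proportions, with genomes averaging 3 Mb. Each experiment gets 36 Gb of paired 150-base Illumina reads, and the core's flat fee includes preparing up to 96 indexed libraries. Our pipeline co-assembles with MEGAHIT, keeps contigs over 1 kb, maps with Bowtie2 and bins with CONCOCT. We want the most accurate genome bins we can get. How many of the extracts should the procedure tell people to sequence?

The fee covers all 80 libraries and the yield is fixed, so the choice is how thinly to spread the reads. A hundred genomes of 3 Mb total 300 Mb, giving 120-fold average coverage overall, or 1.5-fold per extract if we use them all. That would be hopeless for separate assemblies, but MEGAHIT sees the pooled reads. Since roughly the same species occur throughout, spreading the reads should cost the assembly little, and the shared inoculum limits the extra strain diversity that more samples could introduce.

Would the additional samples be redundant? Adjacent weeks may resemble each other, but CONCOCT separates genomes partly by how their abundances vary, and we cannot know beforehand which feeds and weeks will distinguish them. That favours including everything.

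My remaining hesitation is whether CONCOCT can use so many shallow measurements as well as fewer deep ones. At average abundance, a 1 kb contig receives only about five read pairs per extract, and at a tenth of that abundance it will often receive none. Dividing reads among labelled samples loses no information in principle, but CONCOCT fits Gaussian clusters to log-transformed coverage, which handles sparse counts imperfectly, though results differ between labs on whether this makes the bins less accurate. There is thus a risk that short contigs from rarer species get misplaced while the assembly and the major bins look excellent, and a standing procedure would repeat that error in every experiment.

Does that justify sequencing fewer? I don't think so, because we can recover depth afterwards by merging counts. Combining adjacent weeks within each reactor gives 40 profiles at 3-fold coverage, and five-week blocks give 16 at 7.5-fold. An extract left unsequenced offers no such second chance. I am therefore confident about the sequencing design, though less sure that 80 separate coverage columns will bin best.

I would write that technicians sequence all 80 extracts as individually indexed libraries, pooled evenly at about 0.45 Gb each. On the first experiment only, bin the same assembly with 80, 40 and 16 columns, and adopt the grouping that gives the best completeness and contamination by single-copy marker genes.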